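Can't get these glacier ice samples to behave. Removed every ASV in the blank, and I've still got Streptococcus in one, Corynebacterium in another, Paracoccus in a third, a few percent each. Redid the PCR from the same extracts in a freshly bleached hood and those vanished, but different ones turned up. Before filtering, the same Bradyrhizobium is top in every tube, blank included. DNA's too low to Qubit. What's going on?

Your extracts most likely hold so little ice DNA that you're sequencing background. I'd consider three sources, in this order:

1. Stray reagent molecules explain the changing genera. At about one copy per reaction or fewer, each PCR catches different ones, and a single molecule can become a few percent of the reads. Absence from the blank therefore doesn't make a taxon real, and subtracting the blank inflates what's left. Replicate PCRs expose these.
2. More abundant reagent DNA explains the Bradyrhizobium, a classic kit and water contaminant. A hood can't remove it, so you need cleaner reagents and more sample.
3. Handling or the outer ice may contribute skin and mouth organisms such as Corynebacterium and Streptococcus. Cleaner trimming helps, although heavy contamination would have recurred in your second PCR.

Go back to the unfiltered counts and, provided Bradyrhizobium tops repeat PCRs of the blank, use it as a yardstick within each sample. Accept taxa above it, omit those below about 20% of it, and call those between likely only if absent from all blanks. The 20% is a starting value, so check where sporadic taxa fall in about five separate PCRs of your blank. Nothing of yours exceeds it, and those three genera also failed to repeat, so don't report them.

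The quickest bench check is 16S qPCR on the extracts, extraction blank and several no-template controls, alongside a standard curve. If everything comes up together, the PCR reagents set the floor, so switch to a low-DNA master mix or treat it with a double-strand-specific DNase. If the extracts and blank match but come up before the water, change the extraction kit or lot. Spike one aliquot of each extract with known template too, since rock flour can inhibit PCR.

For the next attempt, remove the outer centimetre or so of ice, rinse with DNA-free water, melt at 4°C and concentrate as much as you can spare, ideally 500 ml to a litre or more, onto one 0.2 µm filter. Bead-beat the filter and elute in 20 to 30 µl. Take frozen DNA-free water through the whole process, add at least three extraction blanks, and sequence duplicate or triplicate PCRs separately. Trust taxa that recur and sit well above the blanks in absolute terms, with tenfold a reasonable working margin.

If there's no more ice, pool and concentrate the extracts, treating the blank likewise. If they still match it, report them as below detection, and use microscopy counts on any leftover meltwater to estimate how much you'd need next time.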